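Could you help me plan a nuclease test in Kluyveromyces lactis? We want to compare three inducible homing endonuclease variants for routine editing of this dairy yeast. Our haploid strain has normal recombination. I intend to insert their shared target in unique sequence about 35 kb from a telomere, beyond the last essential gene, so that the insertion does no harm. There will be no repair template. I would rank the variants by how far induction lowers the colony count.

Test whether a break at that position kills before you rank anything. In recombination-proficient S. pombe, nearly all cells survive efficient cutting beside gal1, near a dispensable end, without a template or telomere seeds. They lose about 20 kb inward and join a repeat to another copy, which is the probable basis of their survival. That is established for the fission yeast site, and I cannot tell you that K. lactis does the same. If it does, your best variant will look inactive.

1. Search tens of kilobases on both sides of the proposed site for repeats, and mark the essential genes. Unique sequence at the cut itself is not enough.
2. If you can, choose an internal site with essential genes on both sides and no flanking direct repeats. Keep telomere repeats out of the cassette.
3. At whichever position you choose, induce an enzyme known to be active, with its matching target.
4. Take early samples and measure cutting by qPCR across the site, normalized to an uncut locus.
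5. In parallel, count colonies with and without inducer, including no-enzyme and no-site strains.
6. If counts fall sharply only with both enzyme and site, survival is usable. If most sites are cut but plating stays near normal, change the site or the readout. That result exposes the problem without identifying the repair route. If you see little cutting, check induction and repeat, because rejoined sites look intact.

Should you need the terminal position, measure cutting by Southern blot or put a marker immediately distal to the target. Induce without selection, then replica-plate to score marker loss against a no-enzyme control. Keep the marker close, since one beyond a distal repeat could be retained.

I would build the internal site, run this check, and rank the three variants once survival has been calibrated against measured cutting.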